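A biochemist who attaches a protein to DNA, and sees a helicase unwind less of it, naturally assumes that the enzyme has hit a roadblock. Yet the inhibition can vanish if the helicase goes on first. The protein was probably hindering loading, and the enzyme could pass it all along.

Notice the general difficulty. When your signal requires something besides the ability you care about, a failure of that other thing makes the ability seem absent.

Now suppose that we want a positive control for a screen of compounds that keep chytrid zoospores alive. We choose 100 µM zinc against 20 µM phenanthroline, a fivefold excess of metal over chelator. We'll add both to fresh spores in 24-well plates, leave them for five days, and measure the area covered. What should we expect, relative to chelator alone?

Unwinding needed loading as well as passage, and coverage needs development as well as survival. So we may see no difference even if zinc works. The analogy can't tell us whether we will, but in at least one chytrid these doses do leave spores alive and not growing, despite the excess metal. We would reject our control, along with any compound that acts like it.

As with the helicase, we separate the requirements in time, although here we do it by taking something away afterwards. Image on day 5, then give all wells 1 mL of plain medium, making sure that the spores stay. Image again on day 9, and accept zinc as the control if those wells now outgrow chelator-only wells that had the same medium change.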